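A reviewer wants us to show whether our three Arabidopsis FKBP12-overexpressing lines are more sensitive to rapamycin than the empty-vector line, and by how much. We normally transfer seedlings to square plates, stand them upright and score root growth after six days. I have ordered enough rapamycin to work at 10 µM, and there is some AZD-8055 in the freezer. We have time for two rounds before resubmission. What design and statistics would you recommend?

Most people would start with percentage inhibition on day six, but that could confuse the strength of a response with its duration. In roots with normal FKBP12 levels, 10 µM rapamycin in agar can lose its effect in a day or two, perhaps by precipitating. Overexpressors can stay inhibited. A total could therefore understate your reference line's response and distort the comparison. Support for the fading is limited to wild type on one medium, so make your first round a pilot.

Prepare fresh plates, keep them dark until use, and give all four lines their own solvent controls at the same DMSO concentration, such as 0.1%. Add a set with 0.6 µM AZD-8055 as a reference for lasting inhibition. Extra rapamycin may simply fail to dissolve.

Above all, tick each tip's position on the plate back at transfer and at 24-hour intervals through day six. Check the agar for deposits at each visit. Finish with one scan beside a ruler, and measure along the roots from tick to tick.

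Work out a separate ratio for every line on every day: R = that day's mean growth with drug / that day's mean growth with solvent. Running totals would blur any recovery. Graph R over time, with error bars based on replicate plates.

From the pilot, pick a single window for round two. If the empty-vector line heads back towards 1, use the period before it recovers, probably the first two days, for all four lines. If all remain steadily inhibited, totals are fine. Model log growth in that window with line, treatment and their interaction, including a plate effect. The interaction answers your reviewer. Present the whole time course and give recovery times separately.

If roots recover on rapamycin while AZD-8055 keeps working, do not call that resistance. A broader claim about TOR sensitivity would need half-inhibitory concentrations from roughly 0.03–10 µM AZD-8055. That series cannot replace rapamycin here, because AZD-8055 does not require FKBP12.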